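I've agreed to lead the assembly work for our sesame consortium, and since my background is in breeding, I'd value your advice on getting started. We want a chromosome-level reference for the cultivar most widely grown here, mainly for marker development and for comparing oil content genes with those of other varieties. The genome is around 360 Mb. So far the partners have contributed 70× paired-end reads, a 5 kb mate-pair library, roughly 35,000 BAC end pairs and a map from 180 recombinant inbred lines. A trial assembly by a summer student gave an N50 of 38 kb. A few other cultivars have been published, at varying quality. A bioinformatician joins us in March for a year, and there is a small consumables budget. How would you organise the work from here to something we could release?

I'd put the consumables money into PacBio HiFi reads. Your existing data will give a fragmented draft, whereas long reads should give megabase contigs that your map can place on sesame's 13 chromosomes.

1. Before March, choose one verified, selfed plant and keep its seed, ideally from the stock already sequenced. Gather the partners' raw data and marker sequences, and agree on authorship and release terms.
2. Order about 30× HiFi (11 Gb) from young leaves, following the provider's extraction advice. Collect RNA from root, leaf, flower and several seed stages, since many oil genes are expressed mainly in developing seed. Sow soon, as this sets your timetable.
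3. In months 1 to 3, assemble with hifiasm, using -l0 for an inbred line, and remove organelle and contaminant contigs.
4. In months 4 and 5, anchor to the map with ALLMAPS and check joins with the BAC ends. Aim for over 90% anchored, over 95% complete BUSCOs and a Merqury quality value above 40. Add Hi-C only if much remains unplaced.
5. In months 6 to 9, mask repeats, annotate with BRAKER3 and compare varieties. Check oil genes by hand, because apparent losses in poorer assemblies are often gaps.
6. Submit reads, assembly and annotation to NCBI or ENA by month 10, so that corrections happen while your bioinformatician is still there.

If HiFi is too dear, Nanopore at 40 to 50×, polished with your short reads, is a good alternative.

With no new sequencing, reassemble and scaffold with the mate pairs. If scaffolds stay near 38 kb, hold back the BAC ends, which can skip neighbours and build interleaved, inflated chains. First join scaffolds that align uniquely and consecutively to a close cultivar's assembly, even a fragmented one, requiring two pieces of evidence per join. Borrow order and orientation but never bases, so your polymorphisms stay real. Then add the BAC ends, anchor to the map and check that the total span isn't far above 360 Mb. That will serve for markers and most genes, though any ordering borrowed from another cultivar can hide real rearrangements, so check it against your map.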